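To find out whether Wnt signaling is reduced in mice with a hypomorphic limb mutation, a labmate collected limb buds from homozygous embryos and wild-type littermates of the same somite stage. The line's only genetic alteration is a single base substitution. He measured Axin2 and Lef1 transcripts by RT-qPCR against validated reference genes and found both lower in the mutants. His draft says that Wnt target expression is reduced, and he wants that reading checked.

Signaling data from a hypomorph can mislead when they come from a reporter transgene, because an insertion that is harmless in wild types may worsen already weakened tissue. In that situation, mutants must be compared with and without the reporter. Here the mice carry only the point mutation, and he measured their own transcripts in extracted RNA, so the assay could not have altered limb development. No additional cross is needed. The littermate comparison is appropriate, and he can report reduced Wnt target expression as drafted.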